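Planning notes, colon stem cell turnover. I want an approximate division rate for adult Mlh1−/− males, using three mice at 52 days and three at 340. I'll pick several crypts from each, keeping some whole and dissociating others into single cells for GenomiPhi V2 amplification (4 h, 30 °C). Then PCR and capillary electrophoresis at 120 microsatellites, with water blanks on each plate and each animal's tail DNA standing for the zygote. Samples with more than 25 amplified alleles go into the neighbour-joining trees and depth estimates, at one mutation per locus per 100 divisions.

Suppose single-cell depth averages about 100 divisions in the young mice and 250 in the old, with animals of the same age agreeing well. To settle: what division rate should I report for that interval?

The useful quantity is the difference in depth between ages, which is about 150 divisions over 288 days. Most cells you pick will be short-lived descendants of stem cells, but their few transit divisions, like the divisions of development, contribute at both ages and drop out of the subtraction.

Slippage during whole-genome amplification and PCR could be scored as mutation, inflating depths and blurring fine branches. However, young and old cells go through the same chemistry, so this should add a broadly similar offset to each. Your difference corresponds to about 1.5 extra mutations per locus. To explain much of that, errors would have to be both very common and concentrated in the old samples, and nothing here suggests that. Likewise, cells with few amplified alleles will have noisy individual depths without obviously biasing the age comparison.

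At one to 2.5 mutations per locus, some length changes will reverse earlier ones, so simply counting altered loci would underestimate depth. However, such a count could not exceed 100 divisions at your calibration, so a depth of 250 implies that repeated steps are already being allowed for.

I would report about 0.5 divisions per day, or roughly one stem cell division every two days, between 52 and 340 days of age. Describe it as an average along surviving colon stem cell lineages in Mlh1−/− males, conditional on the assumed rate of one mutation per locus per 100 divisions.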